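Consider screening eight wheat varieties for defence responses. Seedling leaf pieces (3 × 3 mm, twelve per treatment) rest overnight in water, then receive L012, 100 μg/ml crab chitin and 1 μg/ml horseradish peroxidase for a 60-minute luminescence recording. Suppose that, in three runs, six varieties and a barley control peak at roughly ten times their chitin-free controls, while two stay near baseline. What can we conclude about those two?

Chitin binds receptors at the cell surface, which activate an NADPH oxidase within minutes. Peroxidase uses the resulting hydrogen peroxide to oxidise L012, giving off light. The overnight rest lets the wound response subside, and twelve pieces per treatment average out much of the variation between cuttings.

A flat trace could simply mean too little chitin, but that would require 100 μg/ml to be a marginal dose for wheat. Here the same preparation gives roughly tenfold peaks in six wheat varieties as well as barley, so the dose and detection reagents are clearly adequate. Even if more chitin drew some signal from the other two, they would still be much less responsive than the rest. Agreement across three runs also makes a chance failure unlikely.

We can conclude that these two varieties have a reproducibly weak or absent chitin-triggered oxidative burst in seedling leaves under these conditions. Score them as low or non-responders, and take them forward if the aim is to find which step in perception or signalling differs.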